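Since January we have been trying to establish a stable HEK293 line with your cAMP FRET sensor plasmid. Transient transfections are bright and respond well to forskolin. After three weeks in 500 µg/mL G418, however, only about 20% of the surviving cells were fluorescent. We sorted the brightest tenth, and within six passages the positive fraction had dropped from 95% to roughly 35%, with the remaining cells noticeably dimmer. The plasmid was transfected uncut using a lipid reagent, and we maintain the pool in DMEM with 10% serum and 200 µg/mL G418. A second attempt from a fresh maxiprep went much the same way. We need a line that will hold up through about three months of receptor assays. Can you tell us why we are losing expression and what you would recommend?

Most likely your cells are silencing the sensor while retaining G418 resistance, and the dim cells then outgrow the bright ones. I would remake the line with selection tied to sensor expression, and isolate clones. These are the causes to consider:

1. Promoter silencing is common with CMV in tandem integrations, and a separately driven resistance gene does little to prevent it. Use CAG or EF1α driving the sensor and IRES-linked puromycin resistance.

2. High expression can slow growth, partly by buffering cAMP. Sorting the brightest tenth favors burdened cells with unstable arrays, so collect moderately bright cells instead.

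3. Uncut plasmid breaks randomly during integration, sometimes within the sensor, which helps explain the initial 20%. Linearize in the backbone or, better, use piggyBac.

4. Similar CFP and YFP sequences can recombine, leaving one fluorophore. This is a particular risk with lentivirus, so avoid that route unless they are codon diversified.

To distinguish these, treat the faded pool with 2 to 5 mM sodium butyrate for 24 hours, then measure both fluorophores by flow alongside untreated cells. Recovery supports silencing, while single-color cells suggest recombination. If neither appears, test sorted negatives for sensor loss by genomic PCR.

For the rebuild, cotransfect transposon and transposase at about 3:1. After 48 hours, start puromycin, typically 1 to 2 µg/mL, confirmed by a kill curve. Sort single cells after two weeks, screen about 20 clones with forskolin and your agonist, and keep three that stay uniform over ten passages. Allow two to three months.

If recloning is impractical, sort single cells from your remaining positives now and maintain them in 500 µg/mL G418. Check that they are not 293T, which already resist it.

Either way, freeze about 20 early vials and thaw one monthly, so no culture has to last the whole campaign. Meanwhile, you can start assays with frozen aliquots of one large transient transfection.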